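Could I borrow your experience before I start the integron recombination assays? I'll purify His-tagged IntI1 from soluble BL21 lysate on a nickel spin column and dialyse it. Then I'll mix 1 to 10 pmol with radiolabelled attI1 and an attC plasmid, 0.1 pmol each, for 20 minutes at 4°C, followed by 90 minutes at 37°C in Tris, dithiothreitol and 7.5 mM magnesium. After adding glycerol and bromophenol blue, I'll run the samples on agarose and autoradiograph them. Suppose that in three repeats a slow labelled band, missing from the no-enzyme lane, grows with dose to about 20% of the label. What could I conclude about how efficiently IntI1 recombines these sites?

IntI1 first binds its sites, then cleaves a strand through a covalent tyrosine link, and only then joins it to a partner. Agarose separates whatever survives loading, and glycerol and bromophenol blue do nothing to remove protein. So your labelled attI1 could run slowly because it is bound, trapped in a cleavage intermediate, bridged to the plasmid by protein, or really recombined.

With a 10- to 100-fold excess of enzyme over each DNA, binding alone could easily shift 20% of the label. That band would also grow with dose, repeat well and be missing without enzyme. And since IntI1 prefers attC as a folded single strand, the true yield with a duplex plasmid may be small.

That means you couldn't conclude anything about recombination efficiency from the 20%. I'd stop the reactions with SDS and proteinase K, run them beside untreated portions, and include a reaction without the attC plasmid. Quantify only the band that survives digestion and requires attC, then confirm its junction by PCR and sequencing.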